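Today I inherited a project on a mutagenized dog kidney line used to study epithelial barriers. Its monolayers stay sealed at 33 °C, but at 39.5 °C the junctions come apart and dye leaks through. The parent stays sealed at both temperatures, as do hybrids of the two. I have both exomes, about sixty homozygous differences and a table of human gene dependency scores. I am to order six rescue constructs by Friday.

What could make a barrier fail only when warm? A junction protein might unfold, but the cells might equally lack a reinforcement that they need only under heat. Searching for fragile versions of essential proteins would miss that second case. I will therefore keep stops, frameshifts and splice-site changes beside the missense calls. Low dependency scores will cost a gene nothing, since they describe growth at 37 °C. To get down to six, I will favor genes involved in junctions, adhesion and cortical actin, making room for both explanations.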